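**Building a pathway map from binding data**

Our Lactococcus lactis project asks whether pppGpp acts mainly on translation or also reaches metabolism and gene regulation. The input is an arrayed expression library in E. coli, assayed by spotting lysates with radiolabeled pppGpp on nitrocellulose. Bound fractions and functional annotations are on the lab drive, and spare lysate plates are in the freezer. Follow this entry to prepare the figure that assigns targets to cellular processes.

1. **Complete the target list before mapping it.** Commit lysate to two passes of the entire library, one plain and one with 100 µM unlabeled GTP, ahead of any repeats. Existing data can supply the plain pass if conditions match. GTP-binding proteins also hold pppGpp, adding background and spread that can bury selective binders. Mapping only the current hits could thus overstate translation, with its many GTPases. Challenging those hits with GTP would restore none of the missing proteins.

2. **Establish that the competitor works.** It should reduce binding in empty-vector and GTPase lysates while a known selective binder still stands out. If not, vary the dose, which has not been optimized.

3. **Keep the reactions matched so that differences reflect GTP.** Combine 10 µL lysate with 10 µL of about 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without competitor. After 10 minutes at room temperature, spot about 2 µL.

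4. **Correct for free probe, which also occupies the center.** Use fraction bound = (inner signal − inner area × outer-ring signal per area)/total signal.

5. **Standardize each plate within each condition.** Use Z = (fraction bound − plate mean)/plate standard deviation. Exclude added controls because they distort both statistics.

6. **Pool all wells exceeding 2.5 in either pass.** Taking only the overlap would remove each pass's unique discoveries from the map.

7. **Assign provisional classes.** Mark hits seen with GTP as possibly selective and those lost with it as probable dual binders. Consult raw fractions, since reduced spread can raise a score without any increase in binding.

8. **Validate, then group by process.** Use purified-protein binding curves and unlabeled competitors to establish direct binding. Record which targets needed the GTP pass, because little is known about its typical yield. State in the legend that empty pathways may still contain targets and that selectivity at millimolar cellular GTP remains unproven.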